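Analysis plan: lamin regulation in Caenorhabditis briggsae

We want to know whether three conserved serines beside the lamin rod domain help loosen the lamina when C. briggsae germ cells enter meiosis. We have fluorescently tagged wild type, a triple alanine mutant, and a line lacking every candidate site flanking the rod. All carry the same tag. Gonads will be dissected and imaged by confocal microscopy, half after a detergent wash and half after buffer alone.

The primary outcome will come from the buffer-only gonads, where we will measure the shift of lamin from the nuclear rim to the interior. The triple mutant keeps other candidate sites, and phosphorylation there could allow normal detergent extraction while being too weak to drive that shift. Extraction alone could therefore wrongly dismiss these serines.

**Redistribution**

1. In each unextracted gonad, we will identify mitotic nuclei and crescent-shaped transition-zone nuclei.
2. We will record single equatorial planes, exposed so that the interior exceeds background. Projections are excluded because they mix rim and interior.
3. From mean intensities, each nucleus will receive Q = (rim − background)/(interior − background).
4. Each gonad will receive D = mean transition-zone Q/mean mitotic Q.
5. We will compare D directly between genotypes, with gonads as replicates and sample size set from pilot variance.

**Extraction**

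The remaining gonads will receive 0.5% Triton X-100 in PBS for five minutes and 2% formaldehyde for ten, then be washed and imaged within a day. Meiotic rim intensity will be expressed as a percentage of mitotic rim intensity in the same gonad.

**Validation**

This approach rests on a few C. elegans mutants and has no established cutoff. Our pilot must therefore show that wild-type C. briggsae has D below 1, loses lamin to detergent at meiotic entry, and regains resistance by mid-pachytene. The line lacking all candidate sites must retain signal to qualify as our resistant control.

**Decisions**

If D rises toward 1 and lamin resists extraction, we will report strongly impaired loosening. Raised D with normal extraction will indicate that the serines contribute, probably alongside others. If both are normal, we will report no detectable effect and test larger site combinations. We will make no claim about stiffness or whether these serines are actually phosphorylated.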